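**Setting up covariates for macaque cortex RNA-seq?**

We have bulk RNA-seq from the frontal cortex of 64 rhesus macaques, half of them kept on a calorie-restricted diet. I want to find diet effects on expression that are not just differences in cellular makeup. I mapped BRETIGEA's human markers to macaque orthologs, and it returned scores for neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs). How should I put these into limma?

Test each type's markers in your own samples before admitting its score to the model. BRETIGEA returns a number even when the genes behind it share almost no signal.

First, take the top 100 markers per type, correlate every pair across animals, and record the median Pearson correlation. About 0.4 or higher is generally usable, while about 0.1 argues for exclusion. These are rough guides rather than validated cutoffs.

Second, estimate composition from 50 markers drawn at random from each type's top 500, or 25 from the top 250 for OPCs. Do this 100 times and correlate the estimates between runs. Drop any type with both incoherent markers and unstable estimates.

OPCs are the likely casualty. In aged human cortex, their markers correlate at only about 0.1, against roughly 0.4–0.8 for the others, and their score shifts with the genes chosen. That may not carry over to macaques, so let your checks decide. If it does, fit uncorrected expression with:

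`~ diet + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`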